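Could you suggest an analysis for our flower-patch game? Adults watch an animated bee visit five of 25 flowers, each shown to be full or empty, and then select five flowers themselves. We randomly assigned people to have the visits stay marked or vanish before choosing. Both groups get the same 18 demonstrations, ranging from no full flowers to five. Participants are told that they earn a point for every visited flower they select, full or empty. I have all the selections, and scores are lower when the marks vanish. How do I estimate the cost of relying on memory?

Compare the two groups' mean scores, using the participant as your unit of analysis.

I checked your scoring rule first. In games where people should repeat successes and avoid failures, hiding the demonstration can prompt a minority to reproduce all of it, even though they understand the rules. Their lost points resemble forgetting in a group average, so each person's strategy has to be classified before the gap can be interpreted. You award a point for every visited flower, full or empty. Exact reproduction is therefore the goal in both groups, and anyone who achieves it gets full marks. Copying cannot be what lowers the scores, so the ordinary analysis is right.

1. Score each trial as the number of visited flowers selected, from zero to five. Because everyone makes five selections, each omission comes with one wrong flower, and a single score covers both.

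2. Average the 18 trials for each participant. Treating trials as independent observations would overstate your precision.

3. Plot these averages by group, and check unusual values for recording faults. Apply any planned exclusions equally to both groups.

4. Subtract the vanished group's mean from the marked group's mean. The standard error is √(s₁²/n₁ + s₂²/n₂), where s is the standard deviation of participant averages and n is the number of people in each group.

5. Give a Welch 95% confidence interval, since the marked group will probably vary less. If scores crowd against the maximum, check the interval by bootstrapping participants within groups.

Report the difference as flowers lost per trial when the visits have to be remembered, and state the viewing time and delay to which it applies.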